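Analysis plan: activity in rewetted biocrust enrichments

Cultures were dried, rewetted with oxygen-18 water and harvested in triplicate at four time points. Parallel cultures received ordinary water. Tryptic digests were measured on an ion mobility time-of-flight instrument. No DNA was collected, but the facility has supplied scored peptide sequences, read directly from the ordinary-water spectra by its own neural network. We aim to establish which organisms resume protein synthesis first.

Our candidate sequences were fitted to spectra that we will also search. A wrong candidate with the right mass can therefore outscore the true peptide and beat the decoys, sending its label to the wrong organism or none. Deleting that hit later will not restore the true one, so filtering will precede searching.

1. We will pool the control predictions and build databases at several strict cutoffs. Above 0.99 is the starting point for Casanovo, but that value is not established for our software or instrument.
2. Each database will get a complete search, with cleavage disabled and a 1% false discovery rate, followed by isotope quantification.
3. We will adopt the cutoff yielding the most labeled peptides that occur in at least two samples and match reference proteins from plausible biocrust organisms.
4. We will inspect spectra that change assignment. Peptides freed from competitors can outnumber those discarded, and trimming an existing hit list would conceal that gain.

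Onset of labeling will be reported only for taxa supported by three replicated peptides. Rare members may go undetected.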